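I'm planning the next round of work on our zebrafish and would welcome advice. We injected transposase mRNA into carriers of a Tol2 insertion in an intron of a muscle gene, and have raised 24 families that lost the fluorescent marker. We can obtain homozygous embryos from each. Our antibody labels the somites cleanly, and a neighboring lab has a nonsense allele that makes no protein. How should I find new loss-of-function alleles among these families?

Loss of a transposon does not establish that the gene it occupied works. Even with intact exons and a normal-length amplicon, a small or distant lesion may leave no detectable protein. The evidence is sparse and from Drosophila, so I can't give you a rate for fish. Staining all 24 families will tell you about yours.

Borrow the nonsense allele and verify that its homozygotes lose somite labeling. Include them and wild-type embryos in every run. Image below saturation, subtract local background from mean somite intensity to obtain S, and score each family as (S_family − S_null)/(S_wildtype − S_null). Retain those repeatedly below normal embryo-to-embryo variation. You can genotype meanwhile, but a normal band must never eliminate a family or qualify it as a control.

Next, cross candidates to the nonsense allele, look for failed complementation relative to heterozygous controls, and attempt rescue. Finally, sequence across all exons and introns, comparing with the parental chromosome. Blank staining cannot separate a null from a strong hypomorph, so repeat key findings with the independent allele.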